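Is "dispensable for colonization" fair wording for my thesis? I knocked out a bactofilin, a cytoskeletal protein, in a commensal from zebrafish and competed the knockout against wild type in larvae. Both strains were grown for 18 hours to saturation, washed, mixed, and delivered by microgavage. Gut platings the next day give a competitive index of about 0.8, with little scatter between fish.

Repeat the competition with both strains in exponential phase, alongside your saturated cultures. Shape mutants can look normal once growth stops, hiding even a tenfold or greater defect, and growth inside the fish may never expose it. How often this happens is unknown, so image both inocula. Match viable doses by plating, divide each fish's mutant/wild-type ratio by its own inoculum's ratio, and compare log indices between arms. Claim a minor role in this model only if both indices are near one. Meanwhile, report 0.8 for stationary-phase inocula, with exponential phase untested.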